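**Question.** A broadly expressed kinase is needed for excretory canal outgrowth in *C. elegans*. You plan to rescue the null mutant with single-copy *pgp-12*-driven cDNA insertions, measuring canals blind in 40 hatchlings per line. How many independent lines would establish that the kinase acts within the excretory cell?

**Model answer.** Variable array copy number, the usual worry, does not arise with single-copy insertions. However, every line relies on one promoter to say where the product is made, and tools called specific can be active in cells nobody examined. A supposedly neuronal promoter, delivered to newborn gerbil ears, can also label sensory hair cells, possibly because the dose is high.

Here the overlooked setting is the embryo, where outgrowth begins. Reporters for *pgp-12*, like those for *glt-3*, appear in other embryonic tissues, which might supply the rescue. No number of lines therefore establishes autonomy, although rescue is consistent with it.

Spend the effort imaging the exact promoter's reporter throughout embryogenesis, then repeat the rescue with the cleaner 785 bp *T28H11.8* promoter. Alternatively, use that driver to express ZIF-1 and degrade ZF1-tagged kinase. Because endogenous ZIF-1 acts in early somatic cells, include a tag-only, no-driver control, and use *zif-1(gk117)* if the kinase is needed then.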